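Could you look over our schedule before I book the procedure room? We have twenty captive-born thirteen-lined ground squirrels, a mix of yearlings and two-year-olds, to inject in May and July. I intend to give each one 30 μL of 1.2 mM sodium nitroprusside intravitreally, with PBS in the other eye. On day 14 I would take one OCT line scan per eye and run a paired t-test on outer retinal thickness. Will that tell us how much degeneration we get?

The change that matters most is to keep some of those squirrels entirely free of nitroprusside. At your dose, the PBS eye can degenerate as well, sometimes about as badly as the treated one. Your paired test asks only whether the sides differ, so an animal with severe damage on both could pass for a nonresponder. Here is what I would do.

1. **Allocate whole animals.** Within each age group and month, randomize squirrels to your planned injections or to PBS in both eyes. Expect that some treated animals will not develop lesions.
2. **Start imaging before you inject.** Scan both eyes at baseline, then on days 1, 3, 7, 14, and 21. Use the last two visits for thinning, once the initial distortion has settled.
3. **Replace the line scan with a volume.** A single line can miss a patch of damage. Follow several registered sites, recording thickness, the condition of the outer bands, and lesion size.
4. **Compare changes between groups.** An eye's loss is 1 − (follow-up thickness ÷ its baseline thickness). Subtract the PBS-only animals' mean loss from that of the nitroprusside eyes. Average the two eyes of each control, because your sample size is the number of squirrels.
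5. **Analyze the opposite eyes as a second result.** Compare their loss with the same controls, have the scans graded masked, and count affected eyes, since a mean can bury a few lesions. Do not subtract their change from the treated side, as that could cancel real injury.

Skipping the PBS injection is no shortcut, because nobody can assure you that an uninjected opposite eye is spared. There is little evidence so far on how large this effect is or why it occurs, and your last comparison will tell you how much it matters in your colony.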